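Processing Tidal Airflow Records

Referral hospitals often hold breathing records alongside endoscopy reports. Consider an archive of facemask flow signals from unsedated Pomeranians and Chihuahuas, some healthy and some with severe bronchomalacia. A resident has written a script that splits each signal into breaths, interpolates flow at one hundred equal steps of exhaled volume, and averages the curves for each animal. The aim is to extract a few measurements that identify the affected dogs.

The script should keep the original time samples. Affected dogs may expel nearly all their air early and spend most of expiration releasing the remainder. Equal volume steps reduce that long interval to a handful of points, and the averaged curve need not look scooped.

Segmentation also matters. Close each expiration only when sustained inflow starts, since noise around zero would otherwise cut off the slow portion. Correct baseline drift before integrating flow.

For five to ten stable breaths per animal, draw flow-time and volume-time plots and take the medians of two quantities. The low-flow fraction is the share of expiratory time left once flow has declined from its peak to below 25% of it. The area percentage is the time integral of volume yet to be exhaled, divided by the product of tidal volume and expiratory time, multiplied by 100.

Treat a fraction over 0.14 or an area no greater than 31% as a tentative flag. Review flagged or conflicting traces for leaks and pauses. These limits are unvalidated, so test them against bronchoscopy graded blind, including coughing dogs without collapse.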